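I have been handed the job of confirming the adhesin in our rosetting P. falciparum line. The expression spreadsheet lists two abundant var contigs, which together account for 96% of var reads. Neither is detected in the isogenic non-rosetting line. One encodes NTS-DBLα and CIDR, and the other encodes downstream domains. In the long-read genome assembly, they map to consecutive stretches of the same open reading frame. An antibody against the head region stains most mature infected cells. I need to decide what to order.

Both contigs belong to one gene, so I have a single dominant transcript. With two abundant, enriched genes, I would test both in parallel, because even an exclusive, widely stained variant might be a passenger beside the adhesin. Here there is no second candidate. I will order this one NTS-DBLα, measure its binding to uninfected erythrocytes beside positive and negative control domains, and test IgG against it for rosette disruption beside irrelevant-variant IgG. If those results agree with the staining, I will assign it as usual.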